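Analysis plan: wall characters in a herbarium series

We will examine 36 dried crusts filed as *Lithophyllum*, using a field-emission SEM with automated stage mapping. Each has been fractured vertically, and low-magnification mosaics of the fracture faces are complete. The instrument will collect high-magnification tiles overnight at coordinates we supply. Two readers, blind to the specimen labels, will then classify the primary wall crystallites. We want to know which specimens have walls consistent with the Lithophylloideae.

Automated tiles sample whatever tissue lies at their coordinates, so an even grid will mostly capture perithallus. Primary crystallites there often appear ragged or granular, even when the specimen has regular rhomboidal plates in its hypothallus. Both readers could therefore agree on the wrong class, and extra tiles would not help. We will assign coordinates by tissue.

1. On each mosaic, we will outline the primary hypothallus, the cells that grew directly on the substrate. Where it is lost or damaged, we will outline secondary hypothallus, recognized as prostrate cells over a buried conceptacle roof near the pore canal.
2. We will center tiles on boundaries between adjacent hypothallial filaments. Cross walls within a filament carry too little primary calcification to be useful.
3. Readers will classify only the outermost wall layer, whose crystallites parallel the membrane. They will disregard the radial secondary rods and granular lumen lining for this score.
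4. A rhomboidal score will require thin, tightly packed plates about 0.3–0.4 µm across, possibly stacked, seen face-on in several cells. Edge-on views will be excluded because they mimic rods.
5. Every score will carry a tissue label, and comparisons will stay within one tissue. Perithallial granules will not count against hypothallial rhomboids.
6. Without any hypothallus, we will image epithallial and meristem side walls. If these yield only irregular grains, the entry will be "undetermined."

Rhomboidal plates together with radial secondary rods will count as support for the subfamily, without identifying a species.

The basis for this tissue choice is narrow and qualitative, and results differ among laboratories. We will first check it by imaging both tissues in sequenced references. Published schemes use epithallial and meristem walls, and hypothallial rhomboids may occur in other clades, so any extension to another genus will need its own references.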